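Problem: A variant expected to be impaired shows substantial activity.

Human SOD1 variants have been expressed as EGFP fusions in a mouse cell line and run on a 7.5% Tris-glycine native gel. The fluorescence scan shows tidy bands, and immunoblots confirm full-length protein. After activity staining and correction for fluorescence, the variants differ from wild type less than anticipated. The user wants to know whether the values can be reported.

Replace EGFP with tdTomato and rerun the activity gel. In this system, SOD1-EGFP travels too close to the host's nonfluorescent SOD1, whose clearing gets counted as the variant's and can conceal a defect. The tdTomato fusion separates sufficiently, although the evidence is qualitative and comes from a single cell line and gel system. Confirm that untransfected and inactive-fusion samples give no clearing at the fusion positions, changing the gel percentage or run time if needed. Then report background-subtracted fusion clearing per unit of fluorescence, relative to wild type. Continue using EGFP for imaging and denaturing immunoblots.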